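A fixed test modelled on textbook specimens fails selectively: it misses the weak and the peculiar.

In water monitoring, Legionella pneumophila is expected to require cysteine and to agglutinate latex beads bearing antibodies. Certain isolates manage thin growth without cysteine and give no agglutination. The reason is unknown, but the result is that contaminated samples can be reported as negative.

In mammary cell culture, a progenitor is expected to build an organoid large enough to see. Those producing only small clones are scored as failures unless every well is replated into a colony assay. In both examples, the error stays hidden until someone examines the rejects another way.

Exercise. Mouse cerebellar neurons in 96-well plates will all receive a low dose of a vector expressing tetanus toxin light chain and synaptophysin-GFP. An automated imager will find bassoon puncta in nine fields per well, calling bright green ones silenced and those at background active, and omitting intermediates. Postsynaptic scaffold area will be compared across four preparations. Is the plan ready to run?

Solution. The software applies a fixed test, and nobody examines its rejects. Omitting intermediates looks cautious, but the weakest positives lie at background. Like small clones or unreactive isolates, terminals with a trace of toxin would be entered as negatives. Here they would also contaminate the reference group, so the effect of silencing would be underestimated.

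The plan needs changing. In sparsely infected cultures, many terminals can lose VAMP2 without showing GFP, so even a strict threshold cannot pick out active neighbours. The extent in these plates is unknown. Stain spare wells for uncleaved VAMP2, and find the fraction lacking it among dark terminals in toxin wells (q), green terminals there (s), and terminals in toxin-free wells (b). Contamination is roughly (q − b)/(s − b). For the experiment itself, give half the wells a matched reporter-only vector on the same day, and compare green synapses between treatments, with the well as the unit.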